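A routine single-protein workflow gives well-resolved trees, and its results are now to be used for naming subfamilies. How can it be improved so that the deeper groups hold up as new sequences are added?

Base the names on clades that survive changes in sampling, alignment and model. Deep groups usually shift because sparse sampling or a poorly fitting model has produced a confident but wrong branch, and bootstrapping reveals neither problem.

Start by broadening the sampling. Search with a profile HMM, including neglected lineages and metagenomes, remove fragments, and cluster at about 80 to 90% identity while retaining characterised proteins. Favour sequences that break up long branches, and use several close outgroups. Align the shared domains with MAFFT L-INS-i, check against structures, and trim lightly.

Infer the tree in IQ-TREE with 1,000 ultrafast bootstrap and SH-aLRT replicates. Explicitly include mixture models such as LG+C20+F+G and LG+C60+F+G in model selection, since they handle deep divergences better and aren't tested by default. Treat clades reaching 95 and 80 on those respective measures as candidates.

Then try to break them. Rebuild with a second aligner, without the outgroup, and on about 20 subsamples that each omit a fifth of the sequences. Also leave out whole lineages, which best mimics future discoveries. A reasonable working rule is to name groups recovered in at least 90% of runs, ideally backed by a shared indel, motif or domain arrangement. If a few wandering sequences cause the instability, identify them with RogueNaRok and leave them unassigned. If the backbone still moves, one protein may hold too little signal, so name the smaller stable clades. For families too divergent to align reliably, structural or similarity network clusters make better provisional groups.

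Deep groups on short stems need another check, because slow lineages can stay together through ancestral similarity when their faster relatives are drawn elsewhere. Rank sequences by unique substitutions at nearly invariant columns, repeating as you remove the most divergent, then with each lineage's slowest member. A group that simply collects the slowest or fastest lineages may be real, but leave it unnamed until independent evidence supports it.

Finally, define each subfamily as the smallest clade containing two or three specified reference sequences, and use neutral names that imply no branching order. Archive a versioned alignment and tree, assign newcomers with EPA-ng, and rebuild when poorly placed sequences accumulate.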